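Any chemically active step can alter more groups than it was chosen to alter, leaving products that are taken for something else. A protein synthesized in blood cell lysate, for example, may pick up phosphates from the lysate's enzymes. In a later degradation assay it reaches a protected state sooner, and so appears less degradable than it is.

DNA footprinting offers a second example. Reactions intended to cut at guanine and adenine also cut at aminoallyl-dU, a thymine substitute, by an unknown mechanism. The added bands can mimic exposed guanines. Both experiments mislead because something regarded as a bystander takes part.

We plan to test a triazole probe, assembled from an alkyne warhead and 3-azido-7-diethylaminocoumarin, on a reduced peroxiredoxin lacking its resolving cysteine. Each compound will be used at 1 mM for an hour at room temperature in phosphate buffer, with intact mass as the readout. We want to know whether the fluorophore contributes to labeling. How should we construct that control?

The handiest control, the dye precursor, carries a reactive group that the finished probe lacks. Such a group can create products of its own. Like the lysate's enzymes, the azide acts unbidden, and like the unusual base, the cysteine is susceptible. Fluorophore reactivity would be overestimated, and a good probe might be abandoned. Although unwanted phosphates can be removed afterwards, the remedy here is to change the reagent.

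Millimolar azidocoumarin can modify this thiol within an hour without any copper or alkyne. The spectrum can contain a sulfenamide at +230.27 Da, reflecting loss of N₂, and a sulfur-loss species at −32.06 Da. Neither demonstrates attack on the coumarin itself. Use 3-amino-7-diethylaminocoumarin at the same 1 mM for the same hour, beside vehicle alone. If you also run the azide, list both products and check that blocking the thiol abolishes them.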